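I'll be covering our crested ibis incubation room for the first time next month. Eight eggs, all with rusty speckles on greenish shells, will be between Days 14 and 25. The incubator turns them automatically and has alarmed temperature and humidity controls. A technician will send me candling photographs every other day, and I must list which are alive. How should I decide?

Most newcomers fear unnoticed drift in the incubator, but your alarms cover that.

Your difficulty is having only a still image of something behind a tinted, uneven screen. Subtle signs easily drop out of such images, and anyone who insists on them will get false negatives. If you followed a chicken manual and required vessels, the speckles and picture quality would probably hide enough of them for you to list live embryos as lost.

Go by the air cell, which is the best-supported guide for ibis. Find the bright pocket in the blunt-end photograph and compare its border with that of a same-aged egg that later hatched. A crisp line points to life even if you see no vessels. A blurred one points to death or infertility. Your eggs will be old enough for the line to have formed, but ask for another shot if the whole image is soft.

When unsure, look at the pointed end for an evenly dark, clearly edged shadow, which favours life. You will still make mistakes, so leave every egg with a blurred border incubating until someone experienced can examine it.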